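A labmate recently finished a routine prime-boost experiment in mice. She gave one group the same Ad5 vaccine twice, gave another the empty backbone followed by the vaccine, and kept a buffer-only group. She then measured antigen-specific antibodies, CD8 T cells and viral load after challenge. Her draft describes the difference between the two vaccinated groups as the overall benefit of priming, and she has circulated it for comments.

A mouse injected with empty Ad5 still mounts an immune response to Ad5. When the same vector later carries a vaccine antigen, antibody and CD8 responses to that antigen are usually smaller or absent, and protection may suffer. The draft thus compares primed animals with animals that were probably put at a disadvantage, and it is likely to overstate the overall benefit.

The essential repair is a group receiving buffer before the vaccine. She should run it concurrently with the others, at the same dose, route and interval. Call the double-vaccine group A, the new group B, the backbone-first group C and the buffer-only challenge baseline D. Beforehand, she should establish that the insert includes a known CD8 epitope. Between injections, she should confirm exposure by measuring antibodies against the vector.

With group means of log titers, the accounting is:

A − B = (C − B) + (A − C).

The left side is the total effect of priming and belongs in her headline. The first term on the right is what vector exposure does alone. The second is the antigen-specific effect, which is all her present comparison measures. Until B exists, she should label it that way.

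Next, she should give C − B a confidence interval and a two-sided test for each of antibodies, T cells and viral load. One readout cannot stand in for another. Antibodies to fiber-displayed epitopes can be preserved or enhanced, and limited evidence suggests that Friend virus antibodies can rise even when CD8 priming is lost. Should A resemble C while both outperform B, much of the benefit may come from the vector.

Finally, she should check assay floors, since undetectable virus in A and C does not prove them equivalent. Published results are mixed, so suppression remains an expectation to verify in her own system.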